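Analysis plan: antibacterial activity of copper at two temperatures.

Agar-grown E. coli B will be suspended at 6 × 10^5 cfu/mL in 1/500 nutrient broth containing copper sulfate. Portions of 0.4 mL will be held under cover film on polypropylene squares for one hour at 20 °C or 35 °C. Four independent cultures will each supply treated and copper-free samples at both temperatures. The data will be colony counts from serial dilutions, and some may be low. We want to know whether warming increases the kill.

Hold the starting density and copper concentration constant across all treated samples, and verify each inoculum by plating. Where counts are low, plate a larger share of the recovered liquid.

Raising the inoculum would be an option on metallic copper. In that setting, binding calculations can predict protection that fails to appear, and extra cells can simply yield proportionally more survivors. Even there, reports are mixed, and a side-by-side density check is needed. Our copper comes from a dissolved salt on inert plastic, so the dose is finite. Additional cells could reduce the copper available to each one, and the conventional fixed inoculum is appropriate.

For every culture and temperature, calculate R = log10(copper-free count / treated count), correcting for dilution and plated volume. Subtract R at 20 °C from R at 35 °C within each culture. Report the mean of the four differences with a 95% confidence interval from the t distribution with three degrees of freedom. Samples without colonies give lower bounds on R and will not be treated as exact values.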